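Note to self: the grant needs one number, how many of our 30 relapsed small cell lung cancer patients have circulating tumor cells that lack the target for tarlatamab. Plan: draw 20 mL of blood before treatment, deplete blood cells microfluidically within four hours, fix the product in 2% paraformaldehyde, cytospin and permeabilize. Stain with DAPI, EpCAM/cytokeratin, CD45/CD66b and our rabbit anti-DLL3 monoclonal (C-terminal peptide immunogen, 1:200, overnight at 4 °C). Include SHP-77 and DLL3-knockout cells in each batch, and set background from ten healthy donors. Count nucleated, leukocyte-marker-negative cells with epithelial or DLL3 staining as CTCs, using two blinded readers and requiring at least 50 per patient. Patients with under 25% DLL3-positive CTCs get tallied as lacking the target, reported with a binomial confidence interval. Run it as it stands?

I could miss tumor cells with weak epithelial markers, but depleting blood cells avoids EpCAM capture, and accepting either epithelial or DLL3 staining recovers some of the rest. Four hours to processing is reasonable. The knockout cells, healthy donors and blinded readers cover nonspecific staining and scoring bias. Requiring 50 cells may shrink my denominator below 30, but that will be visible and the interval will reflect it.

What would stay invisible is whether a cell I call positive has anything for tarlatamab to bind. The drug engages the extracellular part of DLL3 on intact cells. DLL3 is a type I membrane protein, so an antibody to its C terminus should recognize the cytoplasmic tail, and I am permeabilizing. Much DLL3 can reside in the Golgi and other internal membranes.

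A positive cell might therefore offer the drug nothing to bind. My tally is built from negatives, though, so I also need the absence of a tail signal to mean the absence of the extracellular domain. That doesn't follow. A splice change or mutation could remove my antibody's epitope while sparing the drug's binding site, and I would count that patient as lacking a target they have.

I can't tell how often this happens, but I can see that my controls wouldn't reveal it. SHP-77 and the knockout say nothing about the form of DLL3 in a particular patient, and counting more cells would repeat the same error. Even agreement between two antibodies in some patients wouldn't clear the others.

So I won't run it as it stands. For all 30 patients, I'll label the live enriched cells in the cold with an extracellular-domain antibody, ideally one matching tarlatamab's binding site, then wash, fix, permeabilize and stain the other markers. Surface signal will define the tally, which addresses both errors. Because that signal may be dim, I'll first validate it on SHP-77 and knockout cells spiked into donor blood. The grant will report how many evaluable patients have low surface DLL3, with the 25% cutoff described as provisional for the new antibody.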